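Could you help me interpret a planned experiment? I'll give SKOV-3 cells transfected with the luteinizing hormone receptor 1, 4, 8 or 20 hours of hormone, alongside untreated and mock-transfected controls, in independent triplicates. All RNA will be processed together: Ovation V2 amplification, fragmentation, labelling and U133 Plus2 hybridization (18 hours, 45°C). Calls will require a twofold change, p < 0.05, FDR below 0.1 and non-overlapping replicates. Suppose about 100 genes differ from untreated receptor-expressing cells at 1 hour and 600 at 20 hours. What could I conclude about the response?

I start with what the array detects, which is labelled cDNA bound to probes. Brightness reflects transcript abundance, but also amplification efficiency, probe affinity and cross-hybridization. Could those manufacture my gene lists? They can distort comparisons between different genes considerably, but I am comparing each probe set with itself in samples processed together, so sequence-dependent bias largely cancels. An artefact would have to differ twofold between groups and track treatment across independent triplicates. That is implausible for hundreds of genes with comparable RNA input and quality. Background and saturation are more likely to compress real changes. If the cells had not changed at all, I would expect few or no calls through these filters.

What else could really change the RNA? Time in culture could, through rising density or medium depletion. That should be negligible at 1 hour. It could contribute some of the 20-hour list if untreated cells were harvested only at the start, but it would have to supply about 500 genes to erase the trend. That seems unlikely in stable, subconfluent cultures, and harvesting untreated cells alongside the last time point accounts for it.

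I would conclude that the hormone changes transcript abundance in receptor-expressing SKOV-3 cells within an hour, and that the response is considerably broader by 20 hours, with about six times as many genes meeting the criteria. This fits an early signalling response followed by downstream effects, although the counts alone do not identify direct targets or show that the early genes stay changed. I would use the 4- and 8-hour samples to separate transient, sustained and delayed responses, and the mock comparison to identify effects of receptor expression itself.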